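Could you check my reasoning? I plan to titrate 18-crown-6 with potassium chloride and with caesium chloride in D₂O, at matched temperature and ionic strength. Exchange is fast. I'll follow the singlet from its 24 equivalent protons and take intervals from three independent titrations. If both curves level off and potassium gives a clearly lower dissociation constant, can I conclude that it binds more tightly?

Your ranking would hang on one signal, which makes me ask whether an equally defensible choice would give another answer. Replicates that all share a choice say nothing about its effect. With nucleotides, for example, different protons on one molecule can yield constants far enough apart to swap two weak ligands.

That problem needs distinguishable protons to choose among, and your system has none. All the crown's protons contribute to the same averaged line, and the metal ions carry no protons. You are already using the whole of the host's proton spectrum, so no rival probe is being left out.

So yes, that result would show tighter potassium binding under your conditions. Fit the singlet to the usual 1:1 binding equation, and report both constants with their replicate intervals.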